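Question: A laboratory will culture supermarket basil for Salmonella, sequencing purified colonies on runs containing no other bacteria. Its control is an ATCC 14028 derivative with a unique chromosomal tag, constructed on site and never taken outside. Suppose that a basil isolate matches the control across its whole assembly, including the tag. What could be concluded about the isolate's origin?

Model answer: Stray control reads from a neighbouring library are excluded, because no other bacteria share the run.

The result resembles a known ambiguity, in which a sample matches a much-used reference organism. That ambiguity requires equally close relatives to exist outside laboratories. Ordinary ATCC 14028 has them in produce, animals and patients, possibly through recurrent escape, so its core genome alone cannot establish contamination.

Here, however, the isolate carries a tag made in this laboratory, in a derivative that has never left. Circulating descendants of the parent strain could not have inherited it. There is no outside population from which the basil could have acquired this organism.

The usual conclusion therefore stands: the control entered the sample, or cultures were mixed up. Handling history and the engineered marker supply the evidence that core similarity lacks. Void the result, correct the handling fault and repeat the test normally, without tracing growers.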